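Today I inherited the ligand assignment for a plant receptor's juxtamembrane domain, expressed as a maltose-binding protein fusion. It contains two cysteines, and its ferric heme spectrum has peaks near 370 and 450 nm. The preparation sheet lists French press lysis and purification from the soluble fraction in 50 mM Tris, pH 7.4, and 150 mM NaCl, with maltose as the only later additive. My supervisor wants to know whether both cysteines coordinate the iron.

Could the preparation have changed the ligands? That is a concern for fragments extracted from membranes, where detergent can remove a ligand while leaving heme bound. The wild type can then look like a cysteine mutant, and a second detergent is needed to check. This domain came from the soluble fraction, with no detergent at any stage. I can use the ordinary mutant comparison in the existing buffer.

1. I'll make each single cysteine-to-alanine mutant and the double mutant, then express them alongside the wild type.
2. I'll lyse and clarify them as before, load the supernatants onto amylose, wash with the Tris and salt buffer, and elute with 10 mM maltose added. Every construct will get the same heme supply.
3. I'll measure protein concentrations and scan comparable samples against elution buffer, keeping the heme ferric throughout.
4. I'll compare shapes as well as heights, since losing a ligand need not release heme. The wild type's split band suggests two thiolates. If each single mutation converts it into one band at 370–385 nm, that supports a role for both cysteines.
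5. I'll run gel filtration while following both protein and heme absorbance. Free hemin can resemble a one-thiolate complex, so the signals need to travel together.
6. I'll add imidazole to separate aliquots of the mutants. Bands near 360 and 421 nm would support a surviving cysteine ligand, with the double mutant serving as my control.
7. I'll confirm thiolate ligation by electron paramagnetic resonance.

If these checks agree, I'll report two-thiolate coordination for the isolated domain under these conditions. I'll leave open whether the ligands come from one subunit or two, because mutations alone can't resolve that. The next job is ordering primers.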